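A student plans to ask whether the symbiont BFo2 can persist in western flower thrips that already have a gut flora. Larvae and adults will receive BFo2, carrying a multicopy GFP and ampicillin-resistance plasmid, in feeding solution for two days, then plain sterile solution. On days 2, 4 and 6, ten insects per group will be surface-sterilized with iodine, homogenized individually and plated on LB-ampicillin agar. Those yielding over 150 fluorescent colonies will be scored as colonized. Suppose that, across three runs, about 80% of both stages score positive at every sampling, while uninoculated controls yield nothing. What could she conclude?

Let's follow one BFo2 cell. It is swallowed into a gut that already has residents, and for two days reinforcements keep arriving, so our day 2 count could simply reflect a recent meal. Then the supply stops. Food moves through a tiny insect in roughly hours, so to be there on days 4 and 6 our cell must hold on, divide or be swallowed again.

As it divides without ampicillin, a daughter might miss out on the plasmid and become invisible on our plates. Could that mislead us? Multicopy plasmids are usually lost slowly, and any loss would turn colonized insects into apparent negatives. We have about 80% positive with no decline, so loss is too small to change the answer, although it might explain some of the remaining 20%. The same goes for any cells killed by iodine reaching the gut.

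Our cell might instead pass its plasmid to a resident, which would then glow in its place. But ordinary GFP vectors cannot transfer themselves, and we would need transfer followed by substantial growth in most insects within days. That is unlikely, and the blank controls show that the residents alone give no signal.

Finally, our cell could be excreted and eaten again. Some recycling is plausible, but a mere passenger would be diluted at each round and would struggle to keep most insects above 150 colonies for four days unless it flourished in the feeder. Fresh feeders daily and a plating of the spent solution would check that.

So she can conclude that BFo2 establishes and persists in most larvae and adults with an existing gut flora, for at least four days after dosing ends under these housing conditions. The 80% is, if anything, conservative. We haven't shown lifelong carriage or displacement of residents, and a threshold score doesn't tell us whether the population is growing.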